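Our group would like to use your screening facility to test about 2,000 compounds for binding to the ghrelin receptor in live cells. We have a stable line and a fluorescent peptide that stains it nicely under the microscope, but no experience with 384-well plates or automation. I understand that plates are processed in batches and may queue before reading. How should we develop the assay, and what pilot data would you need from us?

I'd develop a no-wash imaging assay, since your peptide already works under the microscope, and establish early how long plates can wait. Optimise by hand in 96 wells, then transfer to 384 wells with us.

Start with 5,000 to 10,000 cells per well in coated, black, clear-bottom 384-well plates, seeded the day before. Use 40 µL of HBSS with 20 mM HEPES and 0.1% BSA, plus a nuclear stain to flag cell loss. Add compounds at 10 µM, then tracer near its Kd. Room temperature reduces internalisation, which matters because this receptor is constitutively active and your peptide may be an agonist. If it retains ghrelin's octanoyl ester, avoid serum, whose esterases remove it.

We would want these pilot data:

- A saturation curve should give the Kd, with background defined by excess unlabelled ligand and parental cells.
- A time course from 15 minutes to about six hours should show when both signal and a reference IC50 are stable, as this sets the allowable queue.
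- Two or three known ligands, such as ghrelin, ibutamoren and an inverse agonist, should give reproducible competition curves. If low concentrations repeatedly read above tracer alone, compare a plate incubated on ice. Hours at room temperature may let a ligand bring more receptor to the surface, though yours may be unaffected.
- A DMSO series from 0.1 to 1% should establish tolerance, and the tracer should survive a working day in its dispensing container.
- Full 384-well plates of interleaved total and nonspecific controls should give a Z′ (a measure of control separation) of about 0.5 or better on three days. We can run these together.

Next, we'd test one compound plate twice. The full screen takes seven plates at 320 compounds each, or fourteen in duplicate, with controls on every plate. Confirm hits with concentration curves and checks for fluorescence interference, then use a functional assay to distinguish agonists from antagonists.

If the signal drifts, we can stagger additions or validate a wash-and-fix endpoint. If background is the problem, NanoBRET or time-resolved FRET is better, though both normally need tagged receptor. Reserve one peptide batch for everything, allowing generously for dispenser priming.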